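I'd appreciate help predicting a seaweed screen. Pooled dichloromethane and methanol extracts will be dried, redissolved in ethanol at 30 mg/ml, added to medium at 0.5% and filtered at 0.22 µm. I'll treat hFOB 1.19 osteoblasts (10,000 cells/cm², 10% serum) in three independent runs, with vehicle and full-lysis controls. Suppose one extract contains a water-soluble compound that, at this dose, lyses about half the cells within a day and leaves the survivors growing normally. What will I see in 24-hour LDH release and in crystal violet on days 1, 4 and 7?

Let's ask what separates treated wells from their controls. Both receive 0.5% ethanol, roughly 85 mM, which cultured cells generally tolerate. It would need to kill or arrest a substantial fraction to obscure 50% lysis, and any mild effect is shared with vehicle. So we can set that aside.

Next, does our LDH reference match? Serum background subtracts out, but full-lysis wells keep growing until we lyse them. If the compound kills early, its victims contain less LDH than half of that final population, so we might read roughly 35–50%. That still leaves an obvious signal.

For crystal violet, equal growth rates preserve the ratio only while both cultures have room. With a rough doubling time of one and a half to two days at the permissive temperature, controls reach 40,000–60,000 cells/cm² by day 4 and should be crowding by day 7.

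So we should see clearly raised LDH at 24 hours, approaching half of full lysis after background correction. Crystal violet should be about half of vehicle on day 1 and half or slightly more on day 4. By day 7, the gap will probably narrow as controls reach confluence and the survivors, about one doubling behind, catch up.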